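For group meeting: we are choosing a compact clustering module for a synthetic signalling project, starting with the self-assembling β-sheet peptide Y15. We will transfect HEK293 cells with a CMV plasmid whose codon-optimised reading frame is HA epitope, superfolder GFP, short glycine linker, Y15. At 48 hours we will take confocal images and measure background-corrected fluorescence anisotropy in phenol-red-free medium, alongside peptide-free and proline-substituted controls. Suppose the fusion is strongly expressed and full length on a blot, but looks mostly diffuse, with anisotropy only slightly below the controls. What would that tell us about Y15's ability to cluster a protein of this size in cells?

It would be easy to conclude that GFP is too bulky for Y15, so let's see how far the observations would carry us. Strong, full-length expression largely disposes of low concentration and cleavage. Diffuse fluorescence excludes abundant large bodies, but oligomers and short fibrils would look smooth by confocal microscopy. Most of the argument therefore rests on anisotropy.

Clustering lowers anisotropy through energy transfer between neighbouring GFPs, while slower tumbling raises it. Could the two cancel? GFP already rotates slowly relative to its fluorescence lifetime, so there is little room for a rise, and extensive close packing should still produce a clear drop. Our optics may compress that difference, but a small shift most naturally suggests that little of this fusion assembles, or that its fluorophores sit far apart.

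That leaves the question of whether we would have tested cargo size at all. Y15 has to align with other strands, and here it hangs from the C terminus of the barrel on a short linker. Attachment geometry could hinder packing at exactly the same molecular weight. Charge could too, because Y15 alternates tyrosines with charged residues, superfolder GFP is already net negative, and HA adds two aspartates to every subunit we are trying to bring together. HA is also rich in tyrosine and proline, so we cannot assume it is inert beside a tyrosine-driven sheet. Our peptide-free and proline controls establish the unassembled baseline, but neither reveals whether the surrounding construct suppresses an otherwise competent peptide.

We would read the result as weak or limited clustering of this particular fusion, leaving Y15's capacity to cluster a GFP-sized protein open. We are quite sure of that limit on the inference, although interference from the tag or geometry remains only a possibility. Before rejecting the module, we would test one further construct, with Y15 at the N terminus of superfolder GFP and no HA.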